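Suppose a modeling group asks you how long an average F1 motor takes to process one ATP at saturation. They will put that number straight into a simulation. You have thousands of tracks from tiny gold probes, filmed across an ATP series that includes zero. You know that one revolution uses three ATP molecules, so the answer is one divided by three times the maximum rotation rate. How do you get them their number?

Everything hangs on whose speed you average. You will be tempted by the pretty circles, but most of your rotors may be smudges, and the circles can run slow. Lose a fifth of the speed, and your cycle time grows by a quarter, with a perfectly convincing saturation curve. Could you follow the smudges' angles instead? No, because noise hops across the middle and turns go missing.

So ask the spectrum two questions: is this bead turning, and how fast? Throw out pairs and tracking jumps, transform x + iy, and call forward power F and backward power R. Subtracting cancels the noise on average. Compute sum(F − R)/sum(F + R) up to half the frame rate, skipping drift below 10 Hz or 5% of typical speed, whichever is less. Look for at least 0.15 overall and 0.2 during the longest spin. Fit that spin's F − R with a Gaussian, which should hold at least 80% of the area. Its center is your speed. Get stricter until almost nothing passes at zero ATP, then average, fit Vmax, and send 1/(3Vmax).

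We know little about how this bias varies, so compare the spectral speeds of your own circles and smudges.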